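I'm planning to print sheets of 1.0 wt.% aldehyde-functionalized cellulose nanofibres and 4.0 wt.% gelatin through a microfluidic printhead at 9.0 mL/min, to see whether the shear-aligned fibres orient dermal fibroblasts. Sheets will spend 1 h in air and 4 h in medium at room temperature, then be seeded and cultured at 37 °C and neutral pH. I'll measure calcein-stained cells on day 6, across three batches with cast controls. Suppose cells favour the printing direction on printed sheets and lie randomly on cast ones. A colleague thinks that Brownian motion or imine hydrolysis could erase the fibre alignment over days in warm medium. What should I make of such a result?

Shear in the printhead lines up the nanofibres, and the gelatin holds them as it sets at room temperature. Meanwhile, aldehydes on the fibres form imines with gelatin's amino groups, building a covalent network that persists when the physical gel melts at 37 °C.

For Brownian motion to erase the alignment, whole fibres would have to rotate freely, but each is long, entangled and tethered at many points. Individual imines do hydrolyse and re-form at neutral pH, yet the remaining bonds hold the fibre in place while they do. Releasing enough of them to randomize the fibres would also make the sheet fall apart. Moreover, fibroblasts take up their orientation within roughly the first day, and any later loss of fibre order would weaken the difference from cast sheets. It could not create a preference for the printing direction.

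Your colleague's concern therefore doesn't undermine this result. If it holds across the three batches, conclude that printing gives the sheets a directional structure that orients fibroblasts at day 6, as expected from contact guidance by shear-aligned fibres.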